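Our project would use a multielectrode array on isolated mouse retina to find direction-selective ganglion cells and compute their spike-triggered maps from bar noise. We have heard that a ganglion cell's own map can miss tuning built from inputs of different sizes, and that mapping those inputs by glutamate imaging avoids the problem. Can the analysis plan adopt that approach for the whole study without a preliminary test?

Input mapping will be our default, but it needs a short resolution check first. In simulated ganglion cells, size and surround differences generate selectivity without distinctively marking the bar-noise voltage map, while individual input maps reveal them. That does not establish that our imaging can resolve them in tissue. Whether spike-triggered maps share the blind spot also needs checking.

In a few cells, we will find the preferred direction and image small regions on the entry and exit sides during repeated bar noise and flashes. Starting settings, taken from simulation, will be independent black or white 20 µm bars, perpendicular to the preferred axis and updated every 100 ms. We will average responses in 20 ms bins and compare differences in width, surround and kinetics with variability between repeats.

The full analysis will regress each property against position along that axis, accounting for cell and animal. An untilted array map will exclude neither excitatory nor inhibitory mechanisms.

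We will commit to the full imaging series once the pilot shows adequate resolution.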